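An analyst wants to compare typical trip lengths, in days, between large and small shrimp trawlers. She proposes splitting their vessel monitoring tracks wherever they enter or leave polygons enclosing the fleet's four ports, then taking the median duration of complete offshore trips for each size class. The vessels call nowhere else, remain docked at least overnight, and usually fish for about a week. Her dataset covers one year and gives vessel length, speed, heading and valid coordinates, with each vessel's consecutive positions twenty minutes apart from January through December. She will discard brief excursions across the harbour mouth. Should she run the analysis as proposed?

Where could a real trip go missing or be miscounted? I start at the dock. If transmitters went silent in port, arrivals might vanish and two trips could merge. But each vessel reports every twenty minutes all year, with valid coordinates. An overnight stay leaves dozens of positions inside a polygon, so I expect every port call to be seen.

Could a vessel land its catch somewhere outside the polygons? That would lengthen its apparent trips, and it might affect one size class more. But these vessels use only the four ports. Could movement around the boundary create many tiny trips? Yes, but she is already discarding those, and they are easy to tell from a week of fishing.

What about timing? Each crossing is known to within twenty minutes. That is negligible against seven days. The polygons also trim a little harbour transit, which should hardly affect a comparison in days.

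Which trips does the word complete exclude? Those cut by the start or end of the year. Long trips are slightly more likely to be cut. Still, each vessel loses at most two, and a median over a year of mostly weeklong trips should barely move.

Does pooling favour some vessels? Those making more trips contribute more values. That suits a description of the typical trip in each size class, which is what she wants. She also has no need to separate fishing from steaming, since both count as time away.

I find nothing here likely to distort the comparison. I am confident she can run the analysis as proposed.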